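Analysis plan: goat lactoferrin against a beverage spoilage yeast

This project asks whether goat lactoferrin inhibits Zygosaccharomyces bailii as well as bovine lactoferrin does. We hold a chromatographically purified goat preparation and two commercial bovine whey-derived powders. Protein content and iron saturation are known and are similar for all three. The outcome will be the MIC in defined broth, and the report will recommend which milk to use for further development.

We will not attribute differences to animal species without measuring fragments. Intact bovine lactoferrin can be roughly 16-fold weaker than fragment-rich material despite comparable binding capacity. Whether goat protein behaves likewise needs checking.

We will add an intact bovine reference and profile everything by SDS-PAGE (2 and 100 μg per lane) and MALDI-TOF. Each preparation will be assayed untreated, iron-depleted and iron-loaded, at remeasured protein concentrations. Contrasts within preparations will estimate iron effects, and contrasts among depleted preparations will estimate source effects. Species comparisons will require similar fragment profiles.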